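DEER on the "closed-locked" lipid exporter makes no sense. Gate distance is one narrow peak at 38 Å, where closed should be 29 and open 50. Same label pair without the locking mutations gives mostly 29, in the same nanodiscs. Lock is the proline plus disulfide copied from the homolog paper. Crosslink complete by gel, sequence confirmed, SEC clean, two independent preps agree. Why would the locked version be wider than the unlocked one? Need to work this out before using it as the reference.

Most likely, the lock has trapped a partly open or distorted gate. A complete crosslink shows that the cysteines are joined, but a geometry that closes the homolog may hold your protein ajar. A simple closed/open mixture would give peaks at 29 and 50 Å, so don't use this as your closed reference yet.

I'd consider these causes, in order:

1. The disulfide holds the wrong geometry. An alignment off by one residue moves a helical cysteine about 100° around the helix. Check your closed model for a Cβ separation near 4 Å, and if it doesn't fit, move the pair to residues that are adjacent only when closed.
2. The proline kinks or shifts the gate helix. If that helix must be straight when closed, a proline meant to block full opening could disfavor closing too, leaving the gate in between. Check whether the site lies within a straight helix in your closed model. If so, suspect the proline first and try dropping it, since the disulfide alone may be sufficient.
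3. The labels have moved while the gate stays closed. Altered packing can trap different rotamers, although 9 Å is a lot for that alone. Compare CW spectra, model the rotamers with MMM or chiLife, and move any label that sits near the lock.
4. The wrong cysteines have paired, if you're using cysteine labeling. A lock cysteine joined to a labeling site could still shift on a gel while leaving the wrong pair labeled. Nonreducing peptide mapping by MS would settle it.

The quickest useful experiment is DEER on the proline-only and disulfide-only constructs. Whichever gives 38 Å identifies the culprit, and if both give 29 Å, the combination is responsible. Don't simply add DTT to the labeled sample, because it removes MTSL and can reduce nitroxides.

While those are being made, overlay the raw traces and confirm that they run long enough, ideally 4 µs or more, to reveal a 50 Å component. Then use a second label pair across the gate to distinguish backbone movement from a label effect.

For now, the unlocked protein's 29 Å peak is your better closed reference, ideally enriched with a ligand or nucleotide condition known to close that gate.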